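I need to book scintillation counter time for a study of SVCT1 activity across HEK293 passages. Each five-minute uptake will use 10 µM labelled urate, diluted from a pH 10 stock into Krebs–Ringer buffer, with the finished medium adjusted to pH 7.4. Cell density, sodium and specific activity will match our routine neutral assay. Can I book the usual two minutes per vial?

Counting time depends on expected signal, and there's an alkaline solution in this protocol. That is where forecasts built on ionisation and presumed stress can go astray. For SVCT1 assayed at pH 10, they predict about 40% of normal urate uptake, whereas brief uptake is, inexplicably, close to normal.

For any of that to matter, however, the cells must encounter the high pH. Mine see only the finished medium at 7.4. Protonation re-equilibrates almost instantly, so the urate retains no trace of its state in the stock. There is no alkaline response to predict or verify.

This is our routine assay, and its customary count rates are the right basis for planning. I'll book two minutes per vial.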